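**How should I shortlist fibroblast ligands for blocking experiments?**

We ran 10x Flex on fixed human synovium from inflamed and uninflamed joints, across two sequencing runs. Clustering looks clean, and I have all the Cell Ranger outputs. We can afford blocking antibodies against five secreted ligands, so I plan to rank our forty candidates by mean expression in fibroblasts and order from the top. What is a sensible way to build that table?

**Best answer**

Look at the individual probes before you rank anything. Flex sums about three probe pairs for most genes, and probes for the same gene can differ by more than a hundredfold. One may supply nearly the whole count, even for an abundant transcript. A ligand with one working probe could therefore read about threefold lower than an equally abundant ligand with three, and miss your shortlist. Dividing both by three leaves that gap intact.

1. Load the raw probe-by-barcode matrix and keep only barcodes called as cells. The gene matrix hides the imbalance.
2. Calculate each probe's mean across cells, including zeros. Pool inflamed and uninflamed samples so that selection favors neither.
3. Calculate r = probe mean / highest probe mean for that gene. To see each probe's share, divide by the sum of that gene's probe means instead.
4. Drop probes with r below 0.2, and count the survivors. Keeping about two per gene would be unsurprising, but is not a target. Flag barely detected ligands, whose ratios are unreliable.
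5. Use one retained list for both runs, since separate lists can create batch effects.
6. For each cell, calculate gene value = sum of retained probe counts / number of retained probes. Then normalize and rank the ligands within fibroblasts.
7. For the leading candidates, confirm that the dominant probe marks the expected cell types, because a strong signal could be off-target. Check that discarded probes are not informative in a rare population.
8. Plot the distribution of r and repeat with cutoffs of 0.1 and 0.3, since 0.2 is only a heuristic. Compare each shortlist with the one from default sums.

This procedure has not been shown to improve accuracy, and it does not give absolute abundance. Favor ligands that rank well throughout, and measure those that move by an independent assay before ordering. Keep the sums for any model requiring integers.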